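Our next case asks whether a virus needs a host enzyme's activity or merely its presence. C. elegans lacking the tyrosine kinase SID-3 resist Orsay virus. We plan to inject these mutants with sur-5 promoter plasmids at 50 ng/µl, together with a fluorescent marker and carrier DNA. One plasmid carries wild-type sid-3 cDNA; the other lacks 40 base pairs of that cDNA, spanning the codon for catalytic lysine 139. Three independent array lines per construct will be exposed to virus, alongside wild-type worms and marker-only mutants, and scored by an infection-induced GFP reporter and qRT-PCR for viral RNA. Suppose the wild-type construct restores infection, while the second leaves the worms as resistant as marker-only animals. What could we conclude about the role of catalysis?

Testing catalysis by rescue relies on a mutant that is still the same protein, full length, folded and able to bind its partners, but unable to transfer phosphate. The method was built around point substitutions, typically of the ATP-positioning lysine, which usually preserve those properties. The question is whether this deletion preserves them too.

Forty is not a multiple of three. Removing 40 base pairs from the cDNA removes thirteen codons' worth of sequence plus one base, shifting the reading frame near residue 139. Translation will continue in the wrong frame until it meets a premature stop. The product would lack most of the kinase domain and everything downstream, including the SH3 domain and other interaction regions that could support a noncatalytic role. The transcript may also undergo nonsense-mediated decay. The construct is therefore almost certainly a null.

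A lysine substitution would carry some risk of reduced stability, which would call for an expression check. Here, loss of the intact protein follows directly from the sequence, and high array copy number cannot compensate. The controls would not expose this: the fluorescent marker shows that the array is present, all three lines carry the same frameshift, and both infection readouts would accurately report failed rescue.

Nothing can be concluded about catalysis. The wild-type rescue shows that supplying SID-3 restores susceptibility, but the deletion would fail whether the virus needs the enzyme's activity or merely its presence. The informative construct is a full-length point mutant such as K139A, ideally supported by a catalytic aspartate substitution, with a tag to confirm abundance and localisation comparable to the rescuing wild-type protein. Failure of that protein to rescue would support a need for kinase activity, while rescue would point to a noncatalytic role.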